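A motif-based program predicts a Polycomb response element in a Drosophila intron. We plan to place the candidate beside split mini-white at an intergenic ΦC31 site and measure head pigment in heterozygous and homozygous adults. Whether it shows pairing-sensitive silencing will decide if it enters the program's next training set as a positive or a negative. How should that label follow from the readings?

Begin with what the homozygote would contain if the candidate caused no extra repression. Call the test heterozygote's pigment T1. If the fragment reduces pigment by the same factor in both genotypes, the homozygote should contain T1 multiplied by the reporter's own gain from a second copy.

That gain must be measured. At some landing sites, fragment-free split mini-white gains severalfold to roughly tenfold, so substituting 2 could label a correct prediction false. Measure empty-reporter heterozygotes, C1, and homozygotes, C2, at your site, matching age and sex and subtracting background throughout.

The expected test homozygote is then T1 × C2/C1. Dividing by the observed value, T2, gives:

S = (T1 × C2/C1)/T2 = (T1/T2)/(C1/C2).

A high S is read as pairing-sensitive silencing, although it does not itself establish pairing as the cause. Equal repression in both genotypes cancels and gives S near 1, so record all four values.

Enter a reproducibly high scorer as positive for this assay. Since elements can behave differently elsewhere, assign a negative only after trying several sites, each with its own control.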